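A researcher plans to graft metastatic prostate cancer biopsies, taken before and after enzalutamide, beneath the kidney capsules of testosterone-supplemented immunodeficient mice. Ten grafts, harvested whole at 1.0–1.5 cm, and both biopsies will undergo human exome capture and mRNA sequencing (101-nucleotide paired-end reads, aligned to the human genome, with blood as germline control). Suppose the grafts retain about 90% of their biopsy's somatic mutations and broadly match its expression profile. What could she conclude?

My first thought is that a whole graft contains mouse vessels, stroma and perhaps adhering kidney, and that conserved mouse sequences can survive human capture and align to the human genome. Could the data mostly represent the host? In a centimetre-sized carcinoma graft, I would expect mouse cells to be a minority, though a variable one, and capture and alignment both favour human sequence. More decisively, mouse reads would not recreate hundreds of arbitrary changes, or even dozens, specific to this patient's tumour. They would dilute those mutations, so recovering 90% shows that substantial human tumour is present. That also argues against replacement by a human lymphoid outgrowth.

Mouse reads matter more for apparent new mutations, since species differences will be absent from the patient's blood and can look somatic. They can also perturb expression of conserved stromal genes. I would filter against the mouse genome before interpreting either, but the retention result does not depend on them.

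I also wonder whether testosterone without enzalutamide could shift androgen-responsive expression or favour different subclones. It could do so within a broadly matching profile, which limits claims about resistance without undermining overall resemblance.

I think she can conclude that the grafts derive from the biopsied cancers and preserve most of their detectable mutations and broad expression pattern, making them reasonable molecular models at this passage. The missing tenth could reflect sampling, coverage or subclone loss. Whether the post-treatment grafts remain enzalutamide-resistant would require a treatment experiment.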